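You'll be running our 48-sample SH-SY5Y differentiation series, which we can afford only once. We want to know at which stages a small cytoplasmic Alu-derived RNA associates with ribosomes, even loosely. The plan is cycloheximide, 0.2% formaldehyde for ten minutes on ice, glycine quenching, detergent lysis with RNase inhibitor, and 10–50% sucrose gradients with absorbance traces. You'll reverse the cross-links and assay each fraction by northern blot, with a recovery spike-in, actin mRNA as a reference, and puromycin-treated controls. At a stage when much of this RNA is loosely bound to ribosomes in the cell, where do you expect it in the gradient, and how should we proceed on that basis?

We start with an RNA loosely bound to a ribosome in the cell. Cycloheximide holds the ribosome on its message, but need not hold our RNA on the ribosome. That job falls to formaldehyde, and 0.2% for ten minutes on ice is mild fixation. It can stabilize some ribosomal partners, but capture depends on suitably placed reactive groups, and we have no yield for this small RNP.

Next we quench and lyse, greatly diluting the cytoplasm. Any RNA that escaped cross-linking can now dissociate with little chance of rebinding. During the spin, ribosomes keep moving away from whatever they release, over hours, while a loose interaction may last seconds. Captured molecules travel with subunits, monosomes or polysomes, and the rest stay near the top, indistinguishable from RNA that was never bound.

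Then we reverse the cross-links and blot. Degradation should show on the northern, and the spike-in covers extraction losses, but neither reveals dissociation, because the released RNA is intact and fully recovered. Actin and the absorbance traces would look fine even if fixation failed, since polysomes survive without it. Puromycin helps us interpret signal that remains in heavy fractions, but says nothing about signal already lost from them. Every control could therefore pass while a stage with abundant loose binding looks negative.

So we should expect much of the RNA, possibly nearly all, in the light fractions at the top even at that stage, although the proportion is a guess about cross-linking yield. That false-negative risk is too large for a series we can run only once. We should hold the 48 samples and first titrate fixation on spare cells, from unfixed through stronger conditions, looking for reproducible ribosomal co-sedimentation that shifts with the ribosomes after puromycin while an unrelated small RNA stays light. We commit the series only once a condition demonstrates that capture, because otherwise a peak at the top cannot tell us that the RNA was free.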